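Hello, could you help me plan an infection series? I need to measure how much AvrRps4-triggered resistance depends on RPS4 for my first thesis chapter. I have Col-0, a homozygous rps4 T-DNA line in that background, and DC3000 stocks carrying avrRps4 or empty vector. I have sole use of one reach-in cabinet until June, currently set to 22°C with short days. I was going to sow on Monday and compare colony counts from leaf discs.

Before you sow, reset the cabinet to 24°C, and keep it there through growth and infection. At 22°C, your knockout may resist as well as Col-0, because backup defenses cover for it. These include the Columbia-specific gene SNC1. Two degrees warmer, that cover can disappear while RPS4 still works. By 28°C, even wild type loses resistance.

First, put a logger at rosette height and adjust the cabinet by its readings. Hold humidity at 70% and light at 90–140 µmol photons/m²/s for eight hours daily, since these may also affect the outcome.

Second, when plants are four weeks old, infiltrate separate sets of each genotype with each strain at 5×10⁴ CFU/mL. Plate disc extracts on days 0, 2 and 4.

Third, calculate P = mean log10 count with empty vector − mean log10 count with avrRps4. RPS4's nonredundant contribution is P(Col-0) − P(rps4).

Fourth, inspect the controls. If both P values are large and similar, suspect continued compensation and go slightly warmer. If P(Col-0) is near zero, look for overheating or a failed assay. If the empty-vector strain grows poorly in the mutant, its basal defense is elevated.

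Fifth, repeat with independent sowings, then run batches at 22°C with everything else unchanged. The narrow window was defined in a single laboratory and others have had mixed results, so this is your check that it holds in your cabinet.

Finally, if you want to name the backup, compare Col-0, rps4, an snc1 loss-of-function line and the double mutant at both temperatures. Expect SNC1 to explain only part of it. The paralog RPS4B is another candidate for the same design.

Give the accession and temperature with every value in your chapter, and read any null at 22°C as applying only to that condition.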